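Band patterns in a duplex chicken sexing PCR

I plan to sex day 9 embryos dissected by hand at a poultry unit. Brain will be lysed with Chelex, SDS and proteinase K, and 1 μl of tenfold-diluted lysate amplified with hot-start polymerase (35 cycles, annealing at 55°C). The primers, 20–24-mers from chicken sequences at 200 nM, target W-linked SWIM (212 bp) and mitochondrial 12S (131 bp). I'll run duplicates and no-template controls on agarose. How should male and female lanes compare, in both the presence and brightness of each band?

A female brain cell enters the lysis tube with one W chromosome and roughly hundreds of mitochondrial genomes, while a male cell brings similar mitochondria and no W. SDS and proteinase K release the DNA, and Chelex binds the metals that nucleases need. Targets this short survive heating and waiting well. Provided proteinase K is heat-inactivated as usual, dilution lets them reach the polymerase with little inhibition.

A stray human molecule arriving during dissection meets primers designed for chicken. Although parts of 12S are conserved, both primers would have to bind well, and an extra 12S product would not change a sex call anyway. A false female needs an amplifiable W sequence, which human DNA lacks. Female chicken dust or tissue could supply it, but a trace would be diluted alongside the roughly thousands of embryo genomes entering each reaction. It should give at most a faint band, so ordinary cleaning of instruments between embryos makes miscalls unlikely.

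Once cycling starts, 12S has a head start of roughly seven to ten cycles and reaches its plateau first in both sexes. SWIM then amplifies amid accumulated product that competes for polymerase. To erase the female band, that competition would have to nearly halt the reaction. However, SWIM has its own primers, and exhausting 200 nM of 12S primers consumes under a tenth of a typical nucleotide supply. Thousands of starting copies need roughly 25–30 cycles to become visible, so 35 leaves some margin, and the longer product binds more dye per molecule.

Female lanes should therefore show both the 212 bp and 131 bp bands, and male lanes only the 131 bp band, with empty no-template controls. The 12S band should be strong and broadly similar in both sexes, perhaps slightly weaker in females. SWIM should be clear, though probably fainter than 12S, and by far less than the starting copy ratio suggests. Sex should be scored by its presence, repeating any lane with weak 12S or barely visible SWIM.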